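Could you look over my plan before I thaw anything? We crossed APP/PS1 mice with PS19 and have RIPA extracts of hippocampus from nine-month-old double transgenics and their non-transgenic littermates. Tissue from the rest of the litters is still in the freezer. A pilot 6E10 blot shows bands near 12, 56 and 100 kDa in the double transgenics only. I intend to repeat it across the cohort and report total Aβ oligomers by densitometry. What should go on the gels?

The most important addition is the PS19-only littermates from your freezer. Hippocampal lysate from this line can give a 6E10 band near 55 kDa despite having no human APP. Non-transgenic mice lack both human proteins, so their blank lanes cannot tell you which transgene produced your 56 kDa band. The entire band could be wrongly counted as oligomer.

1. Extract nine-month-old PS19-only hippocampus in the same RIPA buffer. Littermates give you the same tau isoform and mutation.
2. Load it beside the double transgenics, with APP/PS1-only lysate, non-transgenic lysate and synthetic Aβ. Probe with 6E10.
3. Probe a duplicate, including the PS19 lane, with secondary alone, because IgG heavy chain runs at about 50 kDa.
4. Probe a third blot for total human tau. Compare band positions and amounts. An empty PS19 lane on the 6E10 blot is reassuring only if it holds at least as much tau as the double transgenics.

Any band in the PS19-only lane cannot be human Aβ. If it needs the primary antibody, is missing from non-transgenics and comigrates with tau, suspect cross-reactivity. Keep the corresponding double-transgenic band out of your totals until you know what it is. Do not subtract one lane from the other, since tau levels may differ between genotypes.

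To identify the band, compare tau-immunodepleted extract with a mock depletion, and test whether Aβ40 or Aβ42 end-specific antibodies recover it. Your other bands need care even if they occur only in APP carriers. C99 runs near 12 kDa, and full-length APP runs near 100 kDa.

The evidence for this artifact is slight, and tau has not been confirmed as its source. These checks are precautions that will show whether it affects your own extracts.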